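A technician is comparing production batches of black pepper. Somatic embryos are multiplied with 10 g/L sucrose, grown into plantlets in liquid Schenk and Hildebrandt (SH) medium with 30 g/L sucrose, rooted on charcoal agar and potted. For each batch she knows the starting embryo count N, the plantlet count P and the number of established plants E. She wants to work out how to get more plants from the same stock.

Replace all the sucrose in the conversion medium with 30 g/L glucose. The reason follows from how the counts are generated.

An established plant must first convert, with probability c = P/N, and then survive, with probability s = E/P. Therefore E = N × c × s.

Any root satisfies the conversion score, but survival requires a good one. Thus s, although measured in pots, depends heavily on conditions in the flask. Sucrose keeps pepper embryos proliferating and leaves their taproots feeble, so even with charcoal rooting, expect s near one half. Perfect conversion could then yield only about N/2 plants. Glucose builds stout, branching taproots and can bring both fractions close to one, roughly doubling E.

Accordingly, convert for about 30 days in hormone-free liquid SH with glucose, refresh it halfway, and pot strong plantlets directly under humid covers. Retain sucrose for producing N, since 3% glucose suppresses multiplication.

The algebra is general, but the biological evidence is limited. Measure c × s for each sugar in three or more flasks before switching production.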